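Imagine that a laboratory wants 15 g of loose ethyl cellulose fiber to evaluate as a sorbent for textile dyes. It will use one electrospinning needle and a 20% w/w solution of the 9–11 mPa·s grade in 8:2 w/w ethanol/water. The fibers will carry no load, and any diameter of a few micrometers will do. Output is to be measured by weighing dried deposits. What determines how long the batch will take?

Every gram on the collector first passes through the needle, so

dry mass = feed rate × time × solution density × polymer fraction × fraction collected.

With a density of roughly 0.9 g/mL, each milliliter carries about 0.18 g of polymer. At the conventional 1 mL/h, even perfect collection would need more than 80 hours to reach 15 g. With the recipe fixed, only the feed rate can shorten this greatly.

The equation helps only if the feed still becomes fiber, so it seems sensible to raise the rate until the jet misbehaves and then stop. That assumes a poor jet never recovers, and with this solution it does. The cone is unstable and clogs near 10 mL/h. At 30 mL/h, the jet can be intermittent and about half the polymer is lost. At 100–150 mL/h, however, the cone retreats into the needle, and at 150 the jet is continuous, with about 80% collected.

Ten minutes at 150 mL/h delivers 25 mL, so the expected mass is 25 × 0.9 × 0.20 × 0.8, or a little under 4 g. These fibers are porous, thicker and somewhat weaker, which is acceptable here. The procedure must therefore reach past the unstable range.

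1. Mount a 22 G needle pointing down, 20 cm above the collector, in a fume hood at about 25 °C and 40% humidity. Horizontal spinning leaves pores barely developed.
2. Apply 15 kV and run 1, 30 and 150 mL/h for ten minutes each, however poor the second looks. Watch for a stalled pump during the third.
3. Dry and weigh each deposit, divide by the polymer fed, and inspect it microscopically.

The equation cannot promise that the jet will last for hours, which needs its own check. If the fast deposit is wet or fused, verify the recipe and try 100 mL/h, reverting to slow feed if necessary. If a steady jet gives separate, unbeaded fibers near 80% yield, budget four or five ten-minute runs.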